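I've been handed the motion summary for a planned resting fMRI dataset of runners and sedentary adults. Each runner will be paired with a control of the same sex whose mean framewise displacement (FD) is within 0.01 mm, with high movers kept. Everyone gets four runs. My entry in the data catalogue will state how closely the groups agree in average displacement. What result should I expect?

Representing a whole trace by its mean makes me hesitate, because records that agree on average may differ greatly in pattern. That causes trouble when agreement on one summary is taken as agreement in every respect. In a connectivity comparison, equal mean FD can conceal differences in spikiness, spectrum and persistence, so dismissing motion takes several feature components and a check on the residuals.

My entry, however, claims only something about average displacement, and mean FD measures exactly that. However jerky or smooth the movements, pairs that each agree within 0.01 mm must give group means that agree within 0.01 mm.

That is the result I expect. I'll tabulate mean FD and its spread for each group, give the paired difference, and write that average displacement was similar.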